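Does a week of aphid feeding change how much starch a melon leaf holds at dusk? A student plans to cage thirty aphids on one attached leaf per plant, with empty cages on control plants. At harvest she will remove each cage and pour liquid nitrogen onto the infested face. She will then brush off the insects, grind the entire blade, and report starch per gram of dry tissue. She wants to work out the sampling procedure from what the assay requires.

Rejecting her pour because it strikes the aphids would be a mistake. That concern belongs to experiments in which a tethered aphid's stylets must remain in a melon leaf to mark a feeding site. There, pouring on the opposite face reportedly keeps them embedded more often. Her blade will be ground whole, so no site will ever be located.

Start instead from how her number arises. Enzymes convert the starch in a weighed portion of powder to glucose, and that glucose is measured. Each glucose unit gains water on release, going from 162 to 180 grams per mole, so:

Starch per gram = mass of glucose released × 0.9 ÷ dry mass of the portion.

Stylet position affects none of these terms. The steps follow from the things that do.

1. Starch rises by day and falls by night, so harvest infested and control plants alternately within a short period at dusk.
2. Metabolism continues until the tissue freezes, so flood each blade promptly with nitrogen, cut it off, and keep it frozen.
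3. Aphid bodies would add mass and glycogen, so brush them away over dry ice. Brush the controls in the same manner.
4. Starch is unevenly distributed, so freeze-dry the whole blade, grind it, mix the powder, and weigh out a portion.
5. Soluble sugars from the leaf and honeydew would inflate the glucose reading, so remove them with hot 80% ethanol.
6. The enzymes need access to the starch, so gelatinise the residue by heating, then digest it with α-amylase and amyloglucosidase.
7. Measure glucose against standards and blanks, correct for dilution, and apply the formula, treating each plant as one replicate.

Any aphid that the stream dislodges is simply one fewer to brush off. She should pour on the infested face as planned.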